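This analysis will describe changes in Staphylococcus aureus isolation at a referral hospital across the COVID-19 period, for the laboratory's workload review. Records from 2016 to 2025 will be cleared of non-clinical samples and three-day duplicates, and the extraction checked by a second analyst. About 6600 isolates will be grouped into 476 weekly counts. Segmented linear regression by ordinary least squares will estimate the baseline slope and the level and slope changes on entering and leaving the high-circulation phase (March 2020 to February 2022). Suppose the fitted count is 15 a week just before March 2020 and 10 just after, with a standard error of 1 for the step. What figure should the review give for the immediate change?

Let's ask what ordinary least squares was built for: continuous measurements with independent errors of similar size. We have weekly counts, so we should check whether they behave enough like that.

We average about 14 isolates a week, well clear of zero and reasonably close to a normal distribution. Counting noise would give a standard deviation of roughly 3.9 at 15 and 3.2 at 10, a mild difference. With around 200 weeks before the break and 100 in the next segment, that noise alone gives a step standard error of roughly 0.8, so our value of 1 is plausible.

Independence is less certain, because ward clusters, seasons and repeat cultures beyond three days can link neighbouring weeks. That would make our standard error too small without itself biasing the step. How much would it take to matter? For a drop of 5 to lose significance, the standard error must reach about 2.5, a more than sixfold increase in variance. Under a simple autoregressive model, we would need a residual correlation of roughly 0.7 between adjacent weeks. That is unlikely when independent counting noise appears to supply much of the scatter. A more plausible 0.2 to 0.3 raises the standard error to only about 1.2 to 1.4.

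So we should report an immediate fall of about 5 isolates a week, from 15 to 10, or roughly one third, at the start of the high-circulation phase. The model's 95% confidence interval is about 3 to 7 fewer isolates a week, and modest autocorrelation would widen it only slightly.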